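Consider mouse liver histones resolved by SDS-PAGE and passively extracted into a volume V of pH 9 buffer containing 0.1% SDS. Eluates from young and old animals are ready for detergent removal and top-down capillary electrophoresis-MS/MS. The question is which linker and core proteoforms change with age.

Spectra record whatever survives cleanup, plus anything cleanup adds. Elution supplies base, which probably converts acetone into protein-reactive products. Acetone precipitation can thus add +98 Da satellites, and it can also erase H1, even when cold or brief.

We therefore need an acidic precipitant that retains H1 in a redissolvable pellet: 25% trichloroacetic acid. For volume x of 100% (w/v) stock, x/(V + x) = 0.25, so x = V/3. Chill for 30 minutes, centrifuge, and use cold acetone solely to wash the acidified pellet. Evidence is slim, so verify with standard histones.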